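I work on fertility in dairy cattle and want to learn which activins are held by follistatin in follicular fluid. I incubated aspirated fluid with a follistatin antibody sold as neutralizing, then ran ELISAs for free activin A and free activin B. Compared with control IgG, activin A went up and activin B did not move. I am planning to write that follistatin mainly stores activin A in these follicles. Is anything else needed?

First find out whether your antibody can free activin B. An antibody may release one ligand yet leave another bound at an overlapping site, hiding even a large store. Preload immobilized follistatin with each activin separately, then add antibody or isotype at your working dose for about six hours, keeping activin constant. Wash and measure what remains. The fraction released is 1 − (antibody signal / isotype signal), after subtracting background. If activin B stays bound, its flat reading is inconclusive, and you should measure its complexes with follistatin directly.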